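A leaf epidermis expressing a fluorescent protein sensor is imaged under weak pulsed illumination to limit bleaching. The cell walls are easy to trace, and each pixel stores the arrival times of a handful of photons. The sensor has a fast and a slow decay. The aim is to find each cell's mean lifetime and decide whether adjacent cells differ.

Most people would fit small pixel kernels and average the results. But counts are Poisson distributed, with expectations proportional to a₁exp(−t/τ₁) + a₂exp(−t/τ₂), apart from background and instrument response. Late bins are nearly empty, so fits may underestimate the tail, and averaging preserves that bias.

Independent Poisson counts remain Poisson when added. Therefore, sum raw histograms over each complete cell, excluding one-pixel borders, and fit that sum h(t) by maximum likelihood, requiring at least 300 photons. With a₁ + a₂ = 1, the mean is τm = a₁τ₁ + a₂τ₂.

Recovering the tail would raise τm, which may explain why pooling lengthens lifetimes in dim retinal images. Evidence across labs is mixed, so measure paired cell-minus-kernel differences in your leaves, varying both photon count and estimator.

Amplitudes and lifetimes still trade off during fitting, so each repeats poorly. Weighted averages avoid that trade-off. Hence, compare cells through the phasors g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω = 2πf for pulse rate f.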